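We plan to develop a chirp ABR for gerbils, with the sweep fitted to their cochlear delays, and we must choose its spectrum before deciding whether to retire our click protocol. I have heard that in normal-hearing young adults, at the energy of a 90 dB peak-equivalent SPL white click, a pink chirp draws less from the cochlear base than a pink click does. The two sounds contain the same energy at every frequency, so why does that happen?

Start with the ABR as a sum of regional responses. A chirp aligns them by offsetting travelling-wave delays, and pure shifting would preserve each one's size. In those adults, however, pink chirps reduce the basal response by up to a third, while white chirps barely alter it. Both add about 40% below 0.5 kHz, so white wins overall.

Now let intense low frequencies excite the base too. Its response becomes roughly H(t) + L(t), from high- and low-frequency drive. A chirp turns this into H(t) + L(t + Δ), whose peaks no longer coincide, and a pink spectrum strengthens L. This is probably the answer, with adaptation or suppression by the leading lows a less favoured one.

In gerbils, treat the loss as something to anticipate and measure. Record energy-matched clicks and chirps for each spectrum, in quiet and in spectrally matched highpass noise, with cutoff and level suited to gerbil hearing. Quiet minus masked isolates the base, and a chirp remainder smaller than the click's indicates loss. Begin with white, and run this comparison before retiring your clicks.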